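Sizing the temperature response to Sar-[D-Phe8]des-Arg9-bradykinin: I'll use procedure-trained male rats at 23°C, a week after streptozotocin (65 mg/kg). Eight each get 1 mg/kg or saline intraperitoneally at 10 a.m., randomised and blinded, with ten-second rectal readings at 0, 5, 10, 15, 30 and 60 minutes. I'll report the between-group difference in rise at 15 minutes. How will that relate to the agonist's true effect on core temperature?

From the rat's side, the first quarter of an hour brings an injection and four brief probings. That can raise core temperature by roughly half a degree or more in a naive animal, but yours are trained, and the saline group goes through the same sequence. The shared rise subtracts out. To distort the difference, stress would have to push temperature near a ceiling, which is unlikely from a low morning baseline in habituated rats.

The other question is whether the rat can respond when you measure it. A week of diabetes is enough to induce B1 receptors, and this peptidase-resistant agonist should last long enough to act within 15 minutes. A room at 23°C is mildly cool for a diabetic rat, but both groups share it, and severe thermoregulatory failure is unlikely this early.

Your between-group difference should therefore be a fair estimate of the agonist's true effect at 15 minutes, at this dose and in these diabetic rats. Expect a small rise with saline, with the drug's effect on top. Use a fast-settling probe at a consistent depth, and let the other readings show whether 15 minutes is also the peak.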